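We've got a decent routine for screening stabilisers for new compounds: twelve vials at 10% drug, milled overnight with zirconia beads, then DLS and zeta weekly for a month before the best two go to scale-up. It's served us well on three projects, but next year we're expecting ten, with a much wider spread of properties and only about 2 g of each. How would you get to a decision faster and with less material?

I'd shrink the vials and replace the month of monitoring with a week of stress testing, eliminating candidates as you go. That should take under 1 g per compound.

1. Triage with about 50 mg, using pKa, aqueous solubility, DSC and XRPD. Above roughly 1 mg/mL, expect ripening and consider another pH, form or approach.
2. Start with six systems, such as HPMC, HPC and PVP at 1%, each with 0.05% docusate, plus poloxamer 407, TPGS and polysorbate 80 alone.
3. Mill 0.5 mL at 5% drug with 0.3 mm beads, using 150 mg altogether. A dual centrifuge cuts milling to an hour or two, but small stirred vials work overnight.
4. Drop anything that gels or misses your size target. Split the survivors between room temperature, 40 °C and daily cycling from 5 to 40 °C.
5. Run DLS and polarised microscopy on days 0, 2 and 7, using undiluted drops for the slides. Reject vials that grow needles before ranking on size, since DLS misses sparse large crystals. Measure zeta once at most, as it says little about steric stabilisation.
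6. Confirm the best two at 10% in 2 mL each, checking microscopy, solid form and impurities, and keep real-time samples running during scale-up.

If all six fail, try more stabiliser for aggregation, or less surfactant and more polymer for crystal growth. With the more soluble compounds, try gentler milling too, as the finest particles dissolve most readily and feed that growth. Before switching, run your three previous compounds through the short screen to see whether it picks the same winners.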